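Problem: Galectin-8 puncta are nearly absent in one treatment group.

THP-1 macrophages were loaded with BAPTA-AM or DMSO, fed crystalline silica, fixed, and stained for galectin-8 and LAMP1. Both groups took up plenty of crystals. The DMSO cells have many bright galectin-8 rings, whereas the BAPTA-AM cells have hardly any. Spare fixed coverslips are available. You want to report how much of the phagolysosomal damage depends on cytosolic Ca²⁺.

Possible cause: The chelator may have stopped galectin-8 from reaching damaged membranes. Galectin-8 binds glycans without Ca²⁺, but its recruitment in cells can require local Ca²⁺ leakage. BAPTA-AM can therefore erase the rings while damage persists or worsens. Neither a bright DMSO control nor normalisation to LAMP1 rules this out.

Remedy: Measure damage with galectin-3, whose recruitment survives chelation. Stain the spare coverslips for a first look, then run the full comparison.

1. Prepare DMSO, BAPTA-AM and equimolar EGTA-AM groups, each with and without silica.
2. Choose a silica dose and time that give clear, unsaturated galectin-3 labelling in DMSO cells.
3. Stain galectin-3, galectin-8 and LAMP1 together.
4. Segment each channel independently, since galectin-8 masks would exclude the compartments in question. Count galectin-3-only, galectin-8-only and double-positive compartments.
5. Let D be all galectin-3-positive compartments per cell, or their fraction of all compartments if organelle numbers differ. Calculate ΔD = mean D(silica) − mean D(no silica) for each group, and compare groups paired by independent experiment.
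6. Report galectin-8 as a separate response, including the fraction of galectin-3-positive compartments carrying it. Do not pool the markers.

Interpretation: If galectin-3 holds or rises while galectin-8 falls, suspect failed recruitment. Normal galectin-8 labelling with the slower chelator EGTA-AM points to a fast, local signal. Extra galectin-3 can reflect greater injury or poorer repair. If both markers fall, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions too, because galectin-3 favours extensive damage. LysoTracker is weaker evidence because it also responds to pH.

Caution: The evidence comes from bacterially damaged phagosomes in human macrophages. The mechanism is unknown, and off-target chelator effects remain possible. Your co-stain tests whether the same holds for silica.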